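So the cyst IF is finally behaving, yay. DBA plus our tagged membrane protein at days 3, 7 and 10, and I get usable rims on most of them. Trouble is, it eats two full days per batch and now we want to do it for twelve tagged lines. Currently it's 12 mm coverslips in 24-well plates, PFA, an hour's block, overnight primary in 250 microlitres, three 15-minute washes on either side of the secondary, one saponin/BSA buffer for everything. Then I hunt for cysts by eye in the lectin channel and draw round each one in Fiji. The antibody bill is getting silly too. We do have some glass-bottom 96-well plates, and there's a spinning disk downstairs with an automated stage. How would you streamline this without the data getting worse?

I'd move to the 96-well plates and automate the imaging, but check your buffer before scaling up. Continuous saponin, even at 0.01%, can strip membrane proteins such as GRA5 from older cysts, mimicking a move inward. This varies by protein, so test each line at days 3 and 10 against a single 10-minute pulse of 0.01% saponin followed by detergent-free buffers. If the pulse preserves more rims, use it, keeping parallel continuous-saponin wells at each age for the wall.

1. Use one plate per time point, with triplicate wells per line and untagged parent and secondary-only controls. Fill the outer wells with PBS, and check that monolayers survive ten days on this glass, coating it if needed.
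2. Use 50 µL of primary per well, a fivefold saving, and seal the plate overnight. Try twofold and fourfold dilutions for further savings.
3. Cut the block to 30 minutes and washes to three of 5 minutes, using a multichannel gently. Add DBA with the secondary and image in PBS.
4. Stagger infections so all ages are fixed and stained together.
5. Tile the DBA channel at 10x or 20x, then take short stacks of detected cysts at 60x. If the software can't retarget, use a fixed grid at 40x.
6. Segment on DBA with a Fiji macro (threshold, fill holes, filter by size), then measure the tag in a fixed-width rim. Check the overlays, and try Cellpose if thresholding misses faint cysts. Pulsed day 3 cysts can lack DBA staining, so find those by transmitted light and a bradyzoite marker.

Before switching to plates, run one good line alongside your coverslip method, comparing rim-to-background ratios and cyst counts at days 3 and 10. If that matches, try a two-hour room temperature primary, which would fit staining into one day.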